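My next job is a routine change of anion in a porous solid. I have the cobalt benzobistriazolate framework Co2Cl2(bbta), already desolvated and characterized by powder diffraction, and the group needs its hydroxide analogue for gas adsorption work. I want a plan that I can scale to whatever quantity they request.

The chloride I must replace is bound to cobalt, which itself forms a poorly soluble hydroxide. Concentrated base could therefore take the metal out as well. That is probably why the literature KOH treatment can give significant Co(OH)2, even while chloride disappears and framework peaks survive.

I will use plenty of weak base. For each milligram of solid, I need 1 mL of 1 M aqueous ammonia, left for about a day at room temperature. I will do this three times, filtering and renewing the liquid between rounds. Daily water changes follow for three days, or longer if the water stays basic. After a methanol rinse and 12 hours under vacuum at 160 °C, the product goes under nitrogen.

I cannot assume success, since the evidence is sparse and other groups' experience is mixed. Chlorine analysis will tell me whether the exchange finished. To judge purity, I will search the diffraction pattern for Co(OH)2 and check for low carbon and nitrogen, which would suggest inorganic material or retained water.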